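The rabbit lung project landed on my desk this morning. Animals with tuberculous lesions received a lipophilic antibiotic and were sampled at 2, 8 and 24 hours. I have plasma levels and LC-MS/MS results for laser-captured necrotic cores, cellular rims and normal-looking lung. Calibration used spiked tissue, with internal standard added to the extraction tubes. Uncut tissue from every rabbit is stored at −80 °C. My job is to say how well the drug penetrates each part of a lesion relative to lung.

Ordinarily I would divide each lesion value by the lung value, but that assumes microdissection recovers the same fraction everywhere. If it recovers less from lesions, a drug that accumulates there could look excluded. Standards introduced at extraction say nothing about earlier losses or drug left bound in tissue, and consistent rabbits could all share the bias. The distortion can be severalfold, although the evidence for that size is thin, so I need factors for this compound.

What matters most is the uncut tissue. For each rabbit and time point, I'll hand-dissect uninvolved lung and cellular lesions, trim the lung off the lesions, and assay conventional homogenates. Alongside that, I'll check stability in each matrix under our bench conditions and limit warm handling.

For each tissue separately, my first estimate of relative recovery, f, will be the geometric mean of captured concentration divided by homogenate concentration across rabbits, with a confidence interval. Then I'll fit both datasets to dC/dt = k × (R × Cplasma − C), where k is the equilibration rate constant and R is the tissue-to-plasma coefficient. The tissue concentration C predicts homogenates, while f × C predicts captured samples.

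Each captured value gets divided by its own f. My rim-to-lung ratio is therefore the raw ratio × f(lung) / f(lesion), and its interval must include both factors' uncertainty. Equal factors would leave that ratio unchanged.

The cores have no homogenate counterpart. I'll assign them the cellular-lesion factor, flag this as assumed, and vary it to see whether my conclusion survives.

I'll graph both sample types over time for each tissue, uncorrected and corrected. Any remaining pattern would make me doubt a constant f. My report will mark what was scaled and note that whole lesions only approximate rims. If the stored tissue proves unusable, I'll report drug presence, leave relative penetration open, and offer no biological explanation.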